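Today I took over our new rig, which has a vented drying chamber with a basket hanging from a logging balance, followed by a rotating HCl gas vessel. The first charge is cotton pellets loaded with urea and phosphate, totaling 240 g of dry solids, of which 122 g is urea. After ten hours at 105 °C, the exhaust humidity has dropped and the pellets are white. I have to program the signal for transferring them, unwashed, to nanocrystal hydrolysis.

The mass keeps falling long after the water has gone, because urea and then its labile products are slowly decomposing. My signal has to mark the end of those losses. If I trigger on humidity or appearance, I will send undercured pellets into the vessel, where they will blacken almost immediately without any heating. No later wash will undo that.

I will have the logger display basket contents divided by 240 g and require two conditions. First, the ratio must be near 1 − 122/240, about 0.49, allowing a little extra for retained ammonia. Second, the trace must have left its linear descent and become nearly horizontal over several hours.

I expect that to take two to three days at 105 °C, although pellets may differ from the one formulation behind that estimate. I will add a review alarm at 72 hours, since endless heating acidifies and browns the cellulose.

Once the signal comes, I will blend the pellets, let them reach about 6% moisture and gas a small scoop. If it turns black, I will resume curing and tighten the criterion.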